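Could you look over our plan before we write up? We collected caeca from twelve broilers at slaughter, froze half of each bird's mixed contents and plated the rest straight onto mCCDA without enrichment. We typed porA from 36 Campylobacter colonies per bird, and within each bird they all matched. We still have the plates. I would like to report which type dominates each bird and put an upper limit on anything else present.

The discrete colonies on a Campylobacter plate can misrepresent both the caecum and the plate's total growth, even without enrichment. Picks often miss a co-dominant type, and can all belong to one making up only about a fifth of direct reads. Your 95% limit, 1 − 0.05^(1/36) or about 8%, therefore covers only pickable colonies. More picking will not fix that. You need to sequence the contents and a whole-plate sweep.

1. Harvest all growth from each plate, including confluent areas, since missed types may be growing there.
2. Extract DNA from the sweeps and, with bead beating, from the frozen contents. Dilute the extracts to relieve PCR inhibition, starting at tenfold.
3. Amplify the porA short variable region in triplicate with a high-fidelity polymerase, and sequence deeply. Include blanks and, ideally, a known mixture.
4. Infer exact variants, allowing length differences. Discard chimeras, sequences with stop codons and variants with ten or fewer reads overall. Remaining rare variants may still be errors or barcode cross-talk.
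5. Check that rarefaction curves plateau, then subsample to equal depth.
6. Compare each bird's direct proportions pᵢ with its sweep proportions qᵢ by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Expect reasonable agreement with occasional large gaps. Take abundance from the direct reads and culturability from the sweep.
7. For each type you never picked, calculate (1 − p)^36 from its frequency p. A tiny value signals systematic disagreement.

The evidence for this bias comes from a narrow range of flocks on one medium, and its mechanism is unproven, so let step 7 show how much it affects your birds. Reads can carry PCR bias, which the known mixture will help you judge, and one porA type can include several strains.

Until you have the reads, report one type detected among 36 colonies per bird, with other abundant types not excluded. Claim neither dominance nor single-type colonisation.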